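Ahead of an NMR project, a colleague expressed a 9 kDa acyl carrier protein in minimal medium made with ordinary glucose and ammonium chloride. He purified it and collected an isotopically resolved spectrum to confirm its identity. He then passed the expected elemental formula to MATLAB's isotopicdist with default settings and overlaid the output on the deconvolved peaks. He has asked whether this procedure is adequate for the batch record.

His procedure is appropriate. The concern with isotopicdist arises when its abundances are edited to nearly 100% ¹³C and ¹⁵N while its other settings stay at their defaults. Simulated peaks can then be misplaced by many ppm, and a direct centroid calculator such as emass is the better choice. This batch, however, was grown on ordinary glucose and ammonium chloride. Its isotopes are at natural abundance, which is what the function was designed for, and he changed none of them.

He should finish the identity check in the usual way. The formula should reflect the actual construct, including any tag remnant, loss of the initial methionine, or attached prosthetic group. Both patterns should be expressed as neutral masses. He should compare the positions and relative heights of corresponding strong peaks, since the monoisotopic peak is weak at this size.

If they agree within the instrument's normal accuracy, he can file the overlay. If they do not, he should look at calibration, peak assignment, and modifications. Nothing here calls for replacing the simulator.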